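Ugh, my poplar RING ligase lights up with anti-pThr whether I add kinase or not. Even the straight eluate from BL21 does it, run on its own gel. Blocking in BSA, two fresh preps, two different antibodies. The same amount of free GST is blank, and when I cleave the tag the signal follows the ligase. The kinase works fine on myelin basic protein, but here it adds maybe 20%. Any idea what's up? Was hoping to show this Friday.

My best bet is that the ligase is arriving already phosphorylated. E. coli has Ser/Thr kinases that may modify a recombinant protein, even one with no kinase domain. That would raise your baseline and could fill the sites your kinase uses. How often this happens is unclear, and anti-pThr can also bind a heavily loaded band independently of phosphate, though two antibodies agreeing makes that less likely.

A phosphatase test will separate these in a day. Treat 1–2 µg with about 400 units of lambda phosphatase and 1 mM manganese chloride for two hours at 30°C, alongside a mock reaction. Treat phosphorylated myelin basic protein too, to prove the enzyme worked, and stain for total protein to check loading.

If the signal drops, the ligase really is arriving phosphorylated. Dephosphorylate it on glutathione beads, wash thoroughly, and run the kinase reaction with 1 mM vanadate and 10 mM fluoride to suppress leftover phosphatase. Avoid heat or EDTA inactivation, which can damage the RING. Compare untreated, mock, dephosphorylated and rephosphorylated ligase on the blot and in any later ubiquitination assays, since the bacterial phosphate may already support activity.

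If the ligase signal survives while the control disappears, suspect background or inaccessible sites. Loading 50–100 ng may help, but I would change the readout. Radiolabeled ATP is cleanest because it reports only newly added phosphate, though it misses occupied sites. ATPγS with alkylation and a thiophosphate ester antibody does the same, provided your kinase accepts it. A Phos-tag gel of the cleaved ligase is another good option.

I wouldn't interpret the 20% yet, since that is within ordinary blot variation. If the gain stays small after dephosphorylation, the ligase could be a poor substrate, or it could be phosphorylated mainly on serine, which anti-pThr would largely miss. The other readouts all catch serine, and mass spectrometry with and without kinase is the fallback if they stay ambiguous.

For Friday, run the phosphatase test today, then rephosphorylation or whichever alternative readout you can borrow, with no-kinase, no-ATP, kinase-only and free GST controls. Check that the kinase runs clear of the ligase so that autophosphorylation can't fool you. If time runs out, show the myelin basic protein result and the phosphatase test, and describe ligase phosphorylation by your kinase as still open.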